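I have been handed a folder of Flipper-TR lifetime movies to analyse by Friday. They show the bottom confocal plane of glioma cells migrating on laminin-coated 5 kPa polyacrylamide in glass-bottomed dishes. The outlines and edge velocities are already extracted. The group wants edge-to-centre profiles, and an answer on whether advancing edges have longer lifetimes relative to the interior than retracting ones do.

The cells are sitting on polyacrylamide, and the glass only supports the gel. On glass or PDMS, I would worry about adhered membrane reading around 0.25 ns below free membrane. Mixing the two at the outline gives a 1–2 µm rim even without actin activity, and I would need arrested cells as a baseline. That top-bottom difference is not evident on polyacrylamide between 0.1 and 50 kPa, so I have no reason to subtract a rim or discard the outer pixels.

I will do the usual analysis. I will call sectors advancing above +0.2 µm/min and retracting below −0.2 µm/min, then bin lifetime from the outline to at least 10 µm where the cell allows. For each cell, I will calculate edge minus deep interior for both classes and compare them as paired values, showing the full profiles alongside.

The evidence on gels is limited, but an image of the upper membrane would easily confirm that top and bottom agree. I will report nanoseconds, since lipid composition matters too and I have no tension calibration for this line.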